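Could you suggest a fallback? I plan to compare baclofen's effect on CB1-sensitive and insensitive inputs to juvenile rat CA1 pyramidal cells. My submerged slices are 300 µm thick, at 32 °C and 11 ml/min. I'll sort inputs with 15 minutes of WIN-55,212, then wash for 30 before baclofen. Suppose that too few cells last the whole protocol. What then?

Look at why the protocol is so long: you drive a screening response to its plateau and then wait to undo it. Membrane-loving compounds probably keep loading into tissue throughout an application, so extra time going in costs much more coming out. Your WIN may outlast both the wash and the cell, and you could wrongly decide that baclofen can never follow it.

Shorten the application, since a submaximal dip sorts inputs and can reverse quickly. Give 1 µM WIN for 2 minutes at your present flow and temperature. Averaged responses from sensitive inputs drop by around 40% and return after about 5 minutes in WIN-free solution, with no antagonist. Few recordings support this, so confirm a stable return in each cell, and then apply 10 µM baclofen for 5 minutes.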